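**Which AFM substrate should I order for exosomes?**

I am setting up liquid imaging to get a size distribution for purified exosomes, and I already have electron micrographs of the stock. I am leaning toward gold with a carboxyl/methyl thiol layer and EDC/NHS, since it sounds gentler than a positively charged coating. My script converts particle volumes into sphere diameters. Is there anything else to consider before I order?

**Best answer:** Order mica. Coat it with 0.01% poly-L-lysine followed by 0.2% glutaraldehyde, then add exosomes in amine-free buffer. Give each step 30 minutes and a PBS rinse.

Surprisingly, this usually catches more vesicles and squashes them less than your proposed layer. On that gold surface, your script could return diameters around half the real size, possibly because vesicles burst or only certain ones stick. Volume arithmetic cannot undo either problem. The evidence is narrow, so check that the large particles in your micrographs also appear in your scans.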